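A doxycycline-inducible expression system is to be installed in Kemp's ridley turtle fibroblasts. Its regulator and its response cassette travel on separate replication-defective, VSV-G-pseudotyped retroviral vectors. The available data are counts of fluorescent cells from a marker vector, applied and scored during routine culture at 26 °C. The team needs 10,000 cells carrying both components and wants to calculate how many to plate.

Each fluorescent cell traces back to a successful delivery, whose probability p(T) depends on the temperature during infection. Two independent deliveries therefore require N = 10,000/p(T)² starting cells. Mammalian vectors make p(26 °C) small, so the existing counts inflate N. Because delivery takes hours and growth takes weeks, their temperatures can differ: infect at 37 °C for 12–20 hours, then refeed and return to 26 °C. With p near one third, N is about 90,000. That value is weakly established, so measure p and recovery in warmed cells before plating.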